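HEK-293T cells are not a low-protease host for proteins that must stay masked until a matrix metalloproteinase (MMP) cuts their linker. When these cells are used for both production and readout, a masked membrane glycoprotein with a broadly MMP-cleavable linker is almost as active as its unmasked counterpart without added enzyme. Assuming the cells are inert can make you discard a good mask. Results differ between labs, however, so check your own cells and construct.

The cells' own MMPs cause this activation. HEK-293T expresses MMP-2, -11, -15, -16 and -17 mRNAs at relatively high levels, though which enzyme is responsible is unknown. Readout cells matter too, since ordinary HEK-293T activates material made elsewhere. Background also occurs on MC38 and 4T1 cancer cells, but not on primary human brain endothelial cells. Run the same check for soluble proteins, more selective linkers or other hosts.

Ordinary HEK-293T is still right for screening masks on a 3C protease linker, making unmasked material, or making material you will fully cleave without needing a masked baseline.

To check, tag the mask and run a western blot of undigested product beside an MMP-digested sample. Cleavage removes the tag and shifts the protein downward, so also probe the protein itself. Then, using equal amounts, compare activity with an unmasked control and a length-matched 3C-linker version. Confirm that digestion restores activity, since a nonfunctional construct also looks well masked. Calculate leak as (undigested − mock)/(unmasked − mock). If leak is acceptable, keep your cells. If the 3C version also leaks, improve the mask. If only the MMP version leaks, suspect production when the product is already cut, and readout when it is intact.

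For host cleavage, first titrate the broad-spectrum inhibitor marimastat, covering both stages if unsure. Given during both, it lowers background dose-dependently but leaves residual activity, possibly because it misses some MMPs or because the dose is too low. Remove it before deliberate MMP digestion.

If too much leak remains, knock out all five genes and use those cells for both production and readout. This removes the glycoprotein's background in a single-round assay without lowering yield, and added MMP-7 fully restores activity. One way is to electroporate Cas9 with three guides per gene, sort single cells and sequence each locus. Whether fewer deletions or knockout producers alone suffice is not established.

Before judging any mask, measure its undigested activity beside unmasked and 3C-linker controls, and treat both producer and readout cells as sources of MMPs.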